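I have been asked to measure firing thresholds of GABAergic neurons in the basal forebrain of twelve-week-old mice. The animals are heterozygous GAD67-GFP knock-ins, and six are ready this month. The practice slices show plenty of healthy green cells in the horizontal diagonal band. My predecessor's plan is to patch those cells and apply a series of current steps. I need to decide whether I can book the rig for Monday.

What does green mean in these animals? I would worry if it came from a Cre reporter cross, which permanently marks cells that expressed Cre at any age. In this region, a Vgat-IRES-Cre cross can label most cholinergic neurons along with the intended cells. With that driver, I would inject about 30 nl of Cre-dependent AAV into adults and record four weeks later.

Even among crosses, the driver matters. ChAT-Cre crosses are usually about as specific here as adult virus, with nearly all labeled cells being cholinergic. Results differ among labs and animals, so I would verify either of those labels by ChAT staining.

These mice, however, make GFP directly from the Gad1 locus. There is no Cre and no permanent switch to preserve a cell's developmental history. Green reflects recent activity of the gene, so a Cre-dependent virus has nothing to fix and no Cre to activate it.

I will book Monday, patch the green cells as planned, and describe them as GAD67-GFP-positive neurons.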